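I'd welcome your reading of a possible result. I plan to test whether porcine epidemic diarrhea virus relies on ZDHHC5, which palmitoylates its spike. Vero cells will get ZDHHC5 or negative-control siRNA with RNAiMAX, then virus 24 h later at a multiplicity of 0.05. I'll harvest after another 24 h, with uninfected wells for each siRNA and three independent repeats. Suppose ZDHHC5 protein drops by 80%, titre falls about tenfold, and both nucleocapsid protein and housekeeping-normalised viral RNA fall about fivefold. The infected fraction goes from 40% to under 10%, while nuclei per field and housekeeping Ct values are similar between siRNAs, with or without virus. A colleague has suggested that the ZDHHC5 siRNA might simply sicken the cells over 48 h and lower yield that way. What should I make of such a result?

I start by asking what sick cells would look like in these wells. To cut titre tenfold through cell loss, the siRNA would have to remove much of the monolayer, leaving fewer nuclei and, for equivalent fractions of each well, later housekeeping Ct values. Neither changes, even in uninfected wells, where viral damage cannot obscure the comparison. The viral RNA and infected fraction also fall on a per-cell basis. Subtle stress could escape these measures, but it would have to suppress the virus severalfold while leaving two days of growth and housekeeping RNA intact. I find that unlikely.

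Next I wonder whether the siRNA could be silencing something else the virus needs. The 80% protein loss confirms that it hits its target, but a single sequence can have other effects. Given that ZDHHC5 modifies spike, I consider the intended target the more economical explanation. A second sequence or an siRNA-resistant rescue would secure that attribution.

I also ask how far the numbers locate the defect. A multiplicity of 0.05 initially infects roughly 5% of cells, so reaching 40% implies spread. Staying below 10% fits impaired spread, and a modest defect per cycle could compound into these differences. The gap between tenfold lower titre and fivefold lower RNA is too small for me to infer less infectious particles, and ZDHHC5 has host substrates that could contribute.

I would read this result as good evidence that the virus relies on ZDHHC5 for efficient multiplication and spread in Vero cells. Your existing controls answer your colleague's concern about general toxicity well. Reduced spike palmitoylation is a plausible mechanism, and to claim it specifically I would measure acylated spike relative to total spike after knockdown and compare rescue by active and catalytically inactive ZDHHC5.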